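Tagging a molecule can weaken one of its interactions while your quality checks stay perfect. Hang a large purification tag on the tail of the A2A adenosine receptor, and blocking drugs bind as well as ever. Yet signalling takes far more stimulant, probably because the tag crowds the protein that relays the message.

Or put mass tags on phosphorylated peptides and collect them on an iron resin. Many can escape, for reasons not fully understood. You don't notice, because the catch is pure and the pooled samples all lose together. Each check answers a narrower question than you thought.

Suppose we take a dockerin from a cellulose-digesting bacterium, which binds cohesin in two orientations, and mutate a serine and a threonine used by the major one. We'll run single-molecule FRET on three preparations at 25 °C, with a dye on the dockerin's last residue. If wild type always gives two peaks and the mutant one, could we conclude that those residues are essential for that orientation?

Notice that our claim concerns the bare protein, while all our evidence would come from a decorated one. Any cost of the decoration gets charged to the mutation. The two wild-type peaks are our normal drug binding, our pure catch: they show that both orientations survive labelling, without showing that either is unharmed. We could call two residues essential when they contribute only a little, and all three preparations would agree.

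So no, we couldn't. A dye at the very end of dockerin can destabilize a single orientation, and a modest mutation then finishes off its peak. Alone, that mutation may shift the odds only about twofold, leaving the major orientation still major. Use a readout that needs no fluorescence, such as pulling complexes apart and classifying their force traces. Put the mutant through it with and without dye to expose the bias. Then compare unlabelled mutant with unlabelled wild type to learn what the residues contribute.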